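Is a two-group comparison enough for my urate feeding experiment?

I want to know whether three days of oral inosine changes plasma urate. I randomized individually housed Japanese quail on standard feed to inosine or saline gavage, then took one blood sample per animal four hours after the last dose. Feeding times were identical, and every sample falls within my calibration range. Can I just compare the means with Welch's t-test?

Best answer: That will do, and your species is the reason it is straightforward.

Short oral protocols cause trouble in mice because uricase breaks urate down, and oxonic acid may block it only partly. ICR mice eating standard chow can show essentially control values four hours after finishing one to three days of that inhibitor at 1.5 g/kg twice daily. With inosine too, they reach merely 120 µM or thereabouts. On the other hand, the inhibitor by itself at 250 mg/kg orally for seven days can increase urate in Kunming mice, along with kidney injury. Reports conflict, so mouse users should verify their own regimen and timing in a pilot instead of projecting from injections.

Quail already excrete urate as their main nitrogenous waste, and your experiment does not depend on blocking uricase. You need no inhibitor or inhibitor controls.

Plot the individual values, take logarithms if they are strongly right-skewed, and run Welch's test with each bird as one observation. Report the difference, or the ratio if you used logs, with a 95% confidence interval, and describe it as the effect at four hours.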